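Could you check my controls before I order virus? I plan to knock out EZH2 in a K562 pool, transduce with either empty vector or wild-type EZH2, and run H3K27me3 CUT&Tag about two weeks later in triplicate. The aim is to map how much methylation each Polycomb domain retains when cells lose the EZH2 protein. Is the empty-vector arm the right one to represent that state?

Use the empty-vector knockout as planned. That arm can mislead when it serves as the zero for scoring variants, since bulk K562 knockouts keep more H3K27me3 with empty vector than with catalytically dead EZH2. You are asking what happens when the protein is lost, so any compensation by the cells belongs in your answer, and adding dead protein would address a different question. Verify the editing and the loss of EZH2 protein, then compare normalized signal in each domain between the empty-vector and wild-type arms.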